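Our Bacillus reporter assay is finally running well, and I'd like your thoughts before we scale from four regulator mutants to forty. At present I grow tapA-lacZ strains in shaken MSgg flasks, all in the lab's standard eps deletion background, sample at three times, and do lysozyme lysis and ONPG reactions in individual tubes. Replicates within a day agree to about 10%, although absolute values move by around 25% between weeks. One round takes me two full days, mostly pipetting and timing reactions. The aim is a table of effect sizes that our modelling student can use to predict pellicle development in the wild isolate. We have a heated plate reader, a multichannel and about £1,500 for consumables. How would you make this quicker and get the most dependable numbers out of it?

Before scaling, move the reporter and your four mutations into the wild isolate, with and without eps, and assay static cultures at 24, 48 and 72 hours, scoring pellicles too. Shaken eps mutants avoid clumping but cannot form proper pellicles, and sharing the deletion cancels its influence only if it doesn't interact with the regulator mutation. That is uncertain for tapA, so compare mutant/parent ratios across backgrounds. If they closely match your current ratios, screen as now and validate the main hits. Otherwise, switch to eps-intact wild isolate cultures, sonicating pellicle and liquid together before reading OD. Either way, model with the intact, static values.

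For speed, grow 0.5 mL cultures in deep-well plates (24-well plates for pellicles), record OD600 and freeze samples. Lyse together in Z buffer with 0.2 mg/mL lysozyme and 0.1% Triton, add ONPG, and read A420 every minute at 30 °C. Use slope divided by OD, checking once against your tubes. Your budget should cover this.

Your variation is normal. Include the parent on every plate and report log2 ratios with confidence intervals from three separate days.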